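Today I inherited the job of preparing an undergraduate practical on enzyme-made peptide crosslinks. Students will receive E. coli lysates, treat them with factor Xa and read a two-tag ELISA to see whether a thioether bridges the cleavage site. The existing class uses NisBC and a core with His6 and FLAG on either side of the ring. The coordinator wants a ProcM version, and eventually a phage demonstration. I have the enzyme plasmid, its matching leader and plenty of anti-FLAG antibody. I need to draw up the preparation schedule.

The cheap route is to change the leader and enzyme and use up our antibody. But ProcM has to process the core with its tags attached. FLAG is densely charged and acidic, and it can leave ProcM with no cyclized product even where NisBC does well. The whole class could end up concluding that a working enzyme is dead. I should budget for anti-HA.

First, I will read the construct from the end of the leader onward, marking concentrated charge near the ring in both tags and linkers.

Second, and most important, I will build the ProcM reporter with His6 and the more neutral HA. The FLAG version goes into my pilot too. The basis for preferring HA is thin, and sequence effects other than charge could explain it, so I want to see how our design behaves.

Third, I will capture by His6 and detect the opposite tag. The worksheet formula will be percent resistance = 100 × digested signal ÷ mock-digested signal.

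Fourth, I need background lysates: one without ProcM, one with the ring serine changed to alanine, and one with the cysteine changed to alanine. I will add a serine-to-threonine variant. Dehydrated threonine is slower to close spontaneously, so reduced but lasting protection would point to the enzyme.

Fifth, I will leave time for troubleshooting. If protection sits at background, any charged tags get exchanged before I touch the ring or give up on ProcM. After that, I will try a natural substrate and look for 18 Da losses from dehydration. Only fragmentation will locate rings, since closing them changes no mass.

Finally, the phage demonstration needs its own assay. I will link the precursor to pIII's C-terminus, which remains with the enzyme in the cytoplasm until assembly. An ordinary N-terminal fusion would probably be exported through Sec too soon, or be excluded once cyclized.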